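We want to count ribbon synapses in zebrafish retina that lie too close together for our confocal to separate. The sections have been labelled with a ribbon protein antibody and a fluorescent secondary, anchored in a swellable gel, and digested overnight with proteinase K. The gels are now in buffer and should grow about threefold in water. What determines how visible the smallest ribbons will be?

Start with fluorophore density D. Gelation and digestion leave a fraction f, and linear expansion E gives fD/E³, a 27-fold dilution here on top of the loss. Digestion can nevertheless leave epitopes and primary fragments available for binding. Adding label density R gives (fD + R)/E³.

Therefore, wash out the protease with PBS, repeat the original primary incubation, wash, repeat the secondary, and wash again before expanding. The benefit is known qualitatively from honeybee brain, so check it in retina against a once-stained gel and a control never given primary.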